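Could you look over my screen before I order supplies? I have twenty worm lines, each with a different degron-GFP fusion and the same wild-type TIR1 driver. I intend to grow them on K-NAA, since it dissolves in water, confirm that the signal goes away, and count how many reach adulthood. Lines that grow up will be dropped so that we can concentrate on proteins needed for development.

Counts like these arise when auxin prompts TIR1 to mark a protein for destruction, and larvae stall because the cells that need it have too little. Those may not be the cells you image. For reasons still unknown, IAA and K-NAA can clear visible GFP equally well while only one stops development. Neither is reliably stronger, so your plan could discard real hits.

Order both. You can screen on 4 mM K-NAA against plain medium, but retest every negative or weak line on 4 mM IAA against matched ethanol before dropping it. Include the TIR1-only parent under each condition. Stage at least 100 synchronized worms per condition daily for four days, look at adult gonads, and check fluorescence in several tissues after two hours or more.

Keep any line that reproducibly arrests on either compound while its controls thrive. Set a line aside only if it is depleted and develops normally on both. Few proteins have been compared this way, so I cannot predict how many hits the retest will recover.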